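A mouse testis full of cells that still carry a supposedly deleted protein suggests that the deletion failed. It may have worked well. When sperm precursors need that protein, the cells that lose it die, and a late sample mostly shows those that escaped.

An empty scan can deceive a tissue engineer similarly. Cell-bearing gels placed under mouse skin without a bone-inducing factor can hold mineral for a few weeks and then lose it, possibly as retained growth factors run out. In each case, the body clears the evidence before the observer arrives.

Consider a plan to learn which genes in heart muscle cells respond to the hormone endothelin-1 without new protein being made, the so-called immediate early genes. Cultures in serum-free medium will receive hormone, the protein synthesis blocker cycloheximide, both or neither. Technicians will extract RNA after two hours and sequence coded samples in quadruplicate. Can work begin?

Here again, one delayed look must speak for a whole process, although living systems keep adjusting. The counterpart of the lost cells and mineral is a shortfall in RNA. It gets filled in, probably because the blocker also activates stress pathways and prevents production of the cell's own brakes. Genes that need new protein for a full response would appear independent of it.

The plan needs earlier samples. Some genes that seem untouched at two hours lose 20–80% of their induction at one hour, even when the blocker alone does little, and are probably second-wave responders. Find each gene's first rise by sampling at half an hour and one, two and four hours. Test all four treatments from then on, and call a gene immediate early only if inhibition remains under 20%.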